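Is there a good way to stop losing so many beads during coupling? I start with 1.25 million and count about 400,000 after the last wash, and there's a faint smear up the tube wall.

That smear is probably your missing beads, so change the tubes first. Carboxylated beads stick to some plastics, especially in the detergent-free activation and coupling buffers. Use low-binding 1.5 mL tubes, such as Eppendorf Protein LoBind or those your bead supplier recommends. Recovering 70 to 80% or more is a reasonable target, against your present 32%.

- Keep the beads off the upper wall. Vortex gently, sonicate in a bath for about 20 seconds, and pulse spin before each separation. If rotation spreads the smear, shake the tube upright instead.
- After coupling, wash and store in PBS with 0.1% BSA and 0.02% Tween 20, rinsing down the wall. Keep BSA out of earlier steps because it competes for coupling.
- Avoid aspirating beads. Give magnetic beads two minutes on the magnet and pipette from the opposite side. Spin nonmagnetic ones at 8,000 g or more for two minutes. Leave 10 to 20 µL behind.
- Sonicate before counting, since clumps make recovery look worse.

On the next run, count the starting suspension and save each supernatant. Beads in the supernatants mean separation losses, while clean supernatants and a smear mean sticking. If losses persist, couple 2.5 to 5 million at once, as the fraction lost is usually smaller.

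If you still have the smeared tube, sonicating it with storage buffer may recover some.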